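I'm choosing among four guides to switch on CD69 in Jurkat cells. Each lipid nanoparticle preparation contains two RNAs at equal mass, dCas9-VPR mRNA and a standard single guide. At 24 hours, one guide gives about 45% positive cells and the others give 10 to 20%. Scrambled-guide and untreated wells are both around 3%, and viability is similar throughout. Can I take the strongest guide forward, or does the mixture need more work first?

You can take it forward. Equal masses are a concern in three-RNA dCas9-SAM delivery, where an excess of the separate MS2-p65-HSF1 activator can turn on a promoter without a targeting guide. That component needs its own titration, usually starting from a tiny share of the RNA. Your particles use dCas9-VPR, which carries its activation domains on dCas9 itself. There is no separate activator to oversupply, and the SAM ratio does not apply. Your scrambled wells also agree with the straightforward reading that activation depends on the guide.

Proceed with ordinary guide validation.

1. Repeat the comparison on separate days with fresh particles. Measure encapsulated RNA and dose the preparations equally, so that a better batch is not mistaken for a better guide.
2. Keep the scrambled and untreated wells in each run. Match cell density and handling, since CD69 responds readily to stimulation.
3. Gate on live single cells and use the same CD69 threshold across each experiment. Record both percent positive and median fluorescence, and compare each guide with the scrambled control.
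4. Run a twofold dilution series of the best guide's particles at your present 1 : 1 ratio, with scrambled particles at matching doses. Choose the lowest total dose that gives the expression you need with good viability.
5. Sample at one, two and three days. Activation from delivered RNA is transient, so schedule the downstream assay for when expression is high enough.
6. Confirm the rise in CD69 transcript by RT-qPCR, normalised to stable reference genes.
7. Keep the runner-up guide for confirming any biological effect. Agreement between two guides makes an off-target explanation less likely.

If the ranking holds on repetition, use the leading guide in the mixture you already have.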